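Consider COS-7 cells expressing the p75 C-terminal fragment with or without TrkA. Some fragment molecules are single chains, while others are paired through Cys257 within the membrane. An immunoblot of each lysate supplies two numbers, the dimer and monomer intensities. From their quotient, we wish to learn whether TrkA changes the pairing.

Most people would first omit reductant. Let D and M be the signals expected with complete recovery, and d and m the fractions reaching their bands. The measured ratio is then (D/M) × (d/m). Without reductant, smearing, probably from aggregation, can shrink m and inflate the ratio. Standard 5% β-mercaptoethanol can instead shrink d by breaking Cys257 links. We therefore need an intermediate dose, so use 1% in every sample's buffer to clear the smear while retaining dimer. Recovery remains unknown, making ratios comparative. Only one laboratory's experience supports 1%, so check it against 0% and 5%.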